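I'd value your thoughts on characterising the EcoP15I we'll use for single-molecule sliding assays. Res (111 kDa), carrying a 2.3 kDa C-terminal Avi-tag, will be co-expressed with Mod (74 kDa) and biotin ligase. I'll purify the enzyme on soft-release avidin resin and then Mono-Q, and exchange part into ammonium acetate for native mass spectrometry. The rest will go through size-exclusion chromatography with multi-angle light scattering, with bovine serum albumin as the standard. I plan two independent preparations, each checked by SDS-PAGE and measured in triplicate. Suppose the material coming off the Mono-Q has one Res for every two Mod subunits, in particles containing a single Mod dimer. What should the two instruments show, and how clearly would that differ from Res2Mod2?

Both should show about 261 kDa, clearly distinct from about 375 kDa for Res2Mod2. I get that from one tagged Res at 113.3 kDa plus two Mod at 148 kDa, with biotin adding only 0.2 kDa. Native mass spectrometry should give one dominant charge-state series, and light scattering should agree within roughly 5%, far inside the 113 kDa gap.

Could the tag have changed the assembly? It would need to block a subunit interface, which is unlikely for a short terminal peptide on a Res that still binds Mod. Besides, this tagged enzyme is the one going into your sliding assays, so its composition is the one you need. I'd proceed as planned.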